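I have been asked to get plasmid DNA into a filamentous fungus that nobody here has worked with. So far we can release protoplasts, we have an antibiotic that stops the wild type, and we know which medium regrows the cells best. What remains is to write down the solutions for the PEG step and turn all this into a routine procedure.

I cannot simply carry over the sugar from the regrowth medium, because the best sugar for regeneration may give almost no transformants. I will put mannitol, sorbitol or sucrose at 200 g/L into both the Tris-calcium buffer and its PEG4000 solution, testing each with 20%, 40% and 60% PEG in triplicate. Cells, DNA and plates will stay constant, and I will keep whichever combination produces the most transformants. Mannitol needs warming to dissolve, but it stays on my list, since in some fungi it may be the only one that works.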